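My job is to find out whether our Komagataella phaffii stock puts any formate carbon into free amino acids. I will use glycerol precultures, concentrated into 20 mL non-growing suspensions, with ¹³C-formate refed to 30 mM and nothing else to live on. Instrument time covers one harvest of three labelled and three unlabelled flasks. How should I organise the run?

I get one snapshot of something that keeps changing, and later changes can wipe out early ones. T cell work has this trouble: an activation marker separates strong from weak receptors at four hours, yet can level out by morning.

My contrast is between labelled and control flasks, and it too can narrow, here because label leaves. If I wait, I could overlook real assimilation. With formate alone, these cells have lost enrichment by 72 hours, methionine aside, even with refeeding. They probably starve and recycle their own unlabelled carbon.

I will therefore aim for about 24 hours, accepting that the true peak is uncertain. At every feed I will work out the formate consumption rate, and if it dives, I will quench straight away.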